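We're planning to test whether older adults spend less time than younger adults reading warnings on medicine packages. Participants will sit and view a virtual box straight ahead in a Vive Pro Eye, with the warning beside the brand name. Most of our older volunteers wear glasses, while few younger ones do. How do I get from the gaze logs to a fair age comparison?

Most people would drop failed calibrations and compare dwell times among the rest. Here that could needlessly remove older volunteers and make tracking error look like an age effect. Even after calibrating, people in glasses are off by at least 5° roughly ten times as often.

First, protect your sample. Glasses tend to sweep the rubber flaps over the illuminators, sometimes with no visible sign to the wearer. Fit with the flaps lowered and the headset warm enough to stay free of fog. Calibration then generally works, going by informal experience. Follow any failure with an inspection, a refit and another attempt.

Next, measure everyone's error, since good fitting may leave the gap intact. Display head-fixed targets spanning the box at its depth. Ignore the first half second of each, and take the mean and standard deviation of angular error over the next second. Set your gaze regions from a pilot that includes glasses wearers.

If refitting leaves errors too large, try their own contacts, or bigger, better separated panels for those who calibrate. Compare ages using sessions that resolve warning from brand.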